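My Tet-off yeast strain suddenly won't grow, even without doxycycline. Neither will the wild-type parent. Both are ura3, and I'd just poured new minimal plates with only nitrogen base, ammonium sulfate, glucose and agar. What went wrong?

Your plates are missing uracil. Both strains are ura3, so unless one carries a working URA3 gene elsewhere, neither can make its own, and yeast nitrogen base doesn't supply any. The strains themselves are almost certainly fine.

Pour a new batch with uracil at 20 mg/L, which is 10 mL per liter of a filter-sterilized 2 mg/mL stock, added once the agar has cooled to about 55 °C. Check the full genotypes first, because most lab strains need other supplements too. BY4741, for example, also needs histidine and methionine at about 20 mg/L each and leucine at 60 to 100 mg/L. A complete supplement mix covers all of these, or use the appropriate dropout mix if you're selecting for a plasmid.

You can rescue the plates you've already poured by spreading about 250 µL of the uracil stock on each 25 mL plate, along with any other required supplements, and letting it soak in overnight.

Restreak both strains from a good plate or the freezer stock, with a YPD plate alongside, and expect colonies in two to three days at 30 °C. If they grow on YPD but still not on the supplemented plates, look for another nutritional requirement you've missed.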